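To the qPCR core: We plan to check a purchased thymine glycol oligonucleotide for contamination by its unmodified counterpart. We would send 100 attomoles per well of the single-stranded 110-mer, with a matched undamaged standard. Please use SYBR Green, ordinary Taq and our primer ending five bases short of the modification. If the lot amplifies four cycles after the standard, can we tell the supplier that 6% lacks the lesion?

That calculation assigns all of the signal to the contaminant, as though the main component gave none. Whenever the majority is only partly suppressed, its residue can pass for a minority that isn't there.

In your wells, the majority is the modified oligonucleotide, which Taq occasionally copies right through. With a primer that stops short, even pure material is expected about four cycles behind the standard. You would overstate the contamination and might reject a good lot.

We suggest a primer that covers the thymine glycol with an A and ends one nucleotide beyond it. You might expect this to bridge the block, but it can widen the gap to five or six cycles. Distortion of the last base pair is a plausible, untested reason. We would keep non-proofreading Taq, as a proofreading mix shrinks the gap to about one cycle.

Your sequence may behave differently, so please send four primers, ending at −1, 0, +1 and +2 relative to the lesion. We will choose the most discriminating one that amplifies the standard efficiently. Report any remaining signal as an upper limit on unmodified DNA.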